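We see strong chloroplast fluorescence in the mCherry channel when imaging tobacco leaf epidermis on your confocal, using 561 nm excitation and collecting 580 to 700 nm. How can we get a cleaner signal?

Narrow your collection window to about 580 to 630 nm. Chlorophyll emission rises steeply from around 650 nm and peaks near 680 nm, so you are currently collecting much of it. mCherry peaks near 610 nm, so you will keep most of the useful signal.

For the next session, I would set up as follows:

- Add a separate chlorophyll channel at 670 to 720 nm, so you can see which structures are chloroplasts.
- Keep the 561 nm laser low, starting at around 1 to 2 percent, and use two to four line averages. Adjust the gain so that nothing saturates.
- Set the pinhole to 1 Airy unit and stop your stacks above the mesophyll, whose chloroplasts can dominate a maximum projection. Guard cells and pavement cells have some chloroplasts too.
- Mount a fresh leaf disc in water, lower surface towards the coverslip. Gently infiltrating it with water first removes air pockets and reduces scattering.

The quickest check is to image a leaf without mCherry at identical settings, ideally infiltrated with an empty vector if you are using Agrobacterium. If its chloroplasts still show, tighten the window to 590 to 620 nm. If they are dark in the control but bright in your sample, the signal is probably real, so check your protein for a transit peptide. A rim around each chloroplast may simply be labelled cytoplasm.

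If you need high power or gain to see anything, weak expression is probably the remaining problem. Compare two and three days after infiltration, include the p19 silencing suppressor, and run free mCherry as a positive control. Avoid the syringe mark and yellowing tissue, since damaged cells fluoresce across a broad range.

Should background persist, take a lambda scan and unmix it using the two controls as references. Where pulsed excitation and time gating are available, rejecting roughly the first 0.3 to 1 ns also removes much of the short-lived chlorophyll fluorescence.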